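How can a large effect give a small reading?

People trained on a sequence of key presses slow down when it changes, but start adapting within a few repetitions. Averaging the whole test block probably buries the first stumble among quicker responses.

Inner-ear hair cells loaded with calcium dye dim when their sensory channels close, except for an upper zone where dye is probably trapped. Measuring both zones shrinks the fall. In each case, a less responsive part seems to mask a responsive one.

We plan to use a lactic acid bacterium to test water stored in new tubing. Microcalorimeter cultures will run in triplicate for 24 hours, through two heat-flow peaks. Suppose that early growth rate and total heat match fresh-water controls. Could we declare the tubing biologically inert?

Both readings merge things that can respond differently, which tends to mute effects.

- Total heat resembles the block average, pooling successive stages.
- An unaffected first phase resembles the bright zone, looking normal beside a real change.

We could therefore clear tubing that does affect cells. Unlike the bright zone, though, no phase can be discarded beforehand, because any might respond.

An inhibitor can alter only a later phase, or move maximal rate and nutrient affinity in compensating directions, leaving early growth intact. Plot heat flow against cumulative heat, separate the phases, and fit maximal rate and apparent affinity to each. Compare both with the corresponding control phase before reporting no detectable effect.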